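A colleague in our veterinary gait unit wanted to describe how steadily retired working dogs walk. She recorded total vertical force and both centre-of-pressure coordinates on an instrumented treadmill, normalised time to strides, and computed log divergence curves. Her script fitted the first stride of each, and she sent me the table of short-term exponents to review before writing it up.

Each exponent comes from pairing similar states in different gait cycles and following their mean log separation, y(t), which climbs and then saturates. The slope therefore depends on how much of the climb the fit contains.

One stride need not contain the same share for every signal. In healthy humans on a treadmill, the climb takes roughly 0.5–0.75 stride for vertical force, 1.5–2 strides for mediolateral centre of pressure, and longer for anteroposterior. Waveform period does not predict this. Those visual estimates may not hold for dogs, so she needs to inspect her own curves.

I recommend extending each until it flattens and calculating R = max(y) − y(0). She should then fit between the first crossings of y(0) + 0.1R and y(0) + 0.9R, overlay the line, and see whether modest changes in thresholds or curve length alter her conclusions. If a slow creep supplies most of the height, this rule is unsuitable. It offers consistency without proven gains in reliability, so her one-stride values should stay alongside for comparison with published work.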